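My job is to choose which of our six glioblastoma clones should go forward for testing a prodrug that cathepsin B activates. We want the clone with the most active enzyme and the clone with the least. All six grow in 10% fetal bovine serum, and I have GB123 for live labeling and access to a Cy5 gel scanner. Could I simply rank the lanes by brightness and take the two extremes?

Lane brightness could send the wrong clones forward. In serum-grown glioblastoma cells, GB123 strongly labels something near 66 kDa, apparently albumin, and so does GB125, which has no reactive warhead. That band survives the denaturing gel, yet tells me nothing about enzyme activity.

I'll run each clone with both compounds in neighboring lanes and disregard whatever is strong in both. Quenched GB119 would weaken the band, but it mainly reports cathepsin L, the wrong enzyme for this prodrug. I'll stay with GB123 and rank the clones on the cathepsin B band alone, well below 66 kDa.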